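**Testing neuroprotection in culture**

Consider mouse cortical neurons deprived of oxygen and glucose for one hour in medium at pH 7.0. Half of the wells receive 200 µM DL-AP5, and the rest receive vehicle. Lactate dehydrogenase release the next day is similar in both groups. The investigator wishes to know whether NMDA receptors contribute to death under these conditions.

This outcome establishes only that DL-AP5 failed to protect. While its D-isomer blocks NMDA receptors, its L-isomer potentiates acid-sensing ion channel 1a (ASIC1a), another route to injury near pH 7.0. Glutamate, aspartate, NMDA and AMPA act likewise. The evidence is narrow, and cancellation of protection remains plausible but unproven, so test the isomers separately.

Build the main experiment around four groups: vehicle, 50 µM D-AP5, ASIC1a inhibition, and D-AP5 with ASIC1a inhibition. Use 100 ng/mL psalmotoxin-1 or knockout neurons to remove the channel's contribution, and match pH within 0.02 units after all additions. If D-AP5 protects only when ASIC1a is inhibited, an NMDA receptor contribution was probably masked.

The ASIC control remains necessary even with pure D-AP5. A cocktail of D-AP5, NBQX and LY341495 does not potentiate the channel directly, yet it can raise extracellular glutamate severalfold during deprivation and increase ASIC-dependent death. Therefore, measure glutamate in each group's medium at the end of the insult.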